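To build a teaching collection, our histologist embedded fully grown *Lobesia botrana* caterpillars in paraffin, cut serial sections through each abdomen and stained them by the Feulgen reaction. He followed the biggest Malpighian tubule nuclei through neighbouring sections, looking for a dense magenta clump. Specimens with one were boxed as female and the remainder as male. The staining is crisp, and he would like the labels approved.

The male labels need other evidence. Following whole nuclei ensures that the knife has not hidden a clump, but females of this species may have none to find at this age. Their W body, obvious in the third instar, is minute or missing in the highly polyploid nuclei of the fifth, and changing the stain will not restore it. He should locate the gonads in his serial sections and label each specimen by its testes or ovaries. Any negative specimen without identifiable gonads should be marked "sex undetermined".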